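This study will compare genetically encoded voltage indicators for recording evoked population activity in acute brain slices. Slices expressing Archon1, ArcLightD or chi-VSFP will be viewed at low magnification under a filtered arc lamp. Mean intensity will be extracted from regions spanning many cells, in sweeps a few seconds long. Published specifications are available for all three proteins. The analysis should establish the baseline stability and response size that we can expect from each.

Stability is conventionally taken from published bleaching rates, but rates from laser-lit single cells do not predict the drift of lamp-lit tissue. Regional means include background, and lamps excite Archon1 poorly. We therefore anticipate that it may rank last, losing several percent per sweep. That expectation rests on little evidence, and the suspected cause, fading autofluorescence, is unconfirmed.

The primary stability measure will be 100 × (F_start − F_end) / F_start, taken before filtering from stimulus-free sweeps in every field, with lighting and duration unchanged. Resting intensity and absolute loss will accompany it. Unlabeled slices imaged with each filter set will indicate the background contribution.

Responses will be calculated as (stimulated trace − stimulus-free trace) / resting fluorescence. An additional stimulus-free sweep will undergo the same correction, and slow features no larger than its residual will not be interpreted.

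Response amplitude will be ranked separately from drift, since Archon1 could give the largest signal and still drift by more than that signal. Conclusions will apply only to our illumination and expression levels.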